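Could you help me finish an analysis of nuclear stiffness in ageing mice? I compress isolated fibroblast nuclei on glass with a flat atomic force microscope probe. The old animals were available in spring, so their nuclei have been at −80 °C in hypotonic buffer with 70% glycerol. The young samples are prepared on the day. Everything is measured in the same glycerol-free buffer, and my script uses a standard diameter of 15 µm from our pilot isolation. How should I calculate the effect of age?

Only your old nuclei have been through glycerol storage, so age and storage are confounded. Such nuclei can remain about a quarter narrower and a third shorter after dilution, losing over half their volume. Matching the buffer therefore does not justify a shared diameter.

1. Match the histories first, because this matters most. Store young nuclei by the same protocol, for as similar a time as possible, or obtain both ages fresh.
2. Split one young preparation into fresh and stored portions. Measure at least 20 nuclei from each on your glass in the final buffer. Repeat at your usual delay after thawing to look for recovery.
3. Record width and height separately, since adhesion flattens nuclei. Average the long and short optical axes for width. For height, take the difference between probe contact on the nucleus and on neighbouring glass.
4. Plan probe travel around the thawed dimensions. Until you have them, multiply fresh width by 0.74 and fresh height by 0.67. If you use holding wells, add clearance afterwards and allow for the spread of sizes.
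5. Remove the fixed diameter from your script. For each nucleus, take R as half its width and h as its height. Calculate the adhesive contact radius, √(R(2R − h)), and use it in a two-plate contact model with adhesion.
6. Compare ages at equal indentation and frequency, and plot modulus against R. Apparent modulus tends to vary roughly as R^−2.2 across cell lines, so shrinkage alone might double it. That is an extrapolation, which you can test by compressing both portions of your split preparation.

A softer, more viscous response at shallow indentation can survive storage, so familiar curves do not establish normal size. The size factors have thin support and may differ in mouse nuclei. Replace them with your own as soon as you can.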